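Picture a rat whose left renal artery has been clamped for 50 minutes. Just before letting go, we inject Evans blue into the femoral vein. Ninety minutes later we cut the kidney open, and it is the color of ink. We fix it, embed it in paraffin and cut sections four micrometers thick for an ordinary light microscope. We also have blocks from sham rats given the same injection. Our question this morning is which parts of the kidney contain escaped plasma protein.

You will be tempted to hunt for blue tubules. You may find hardly any, even with the counterstain left off, because escaped dye can be invisible in a section this thin. Blood inside the vessels stays blue, so the slide looks convincingly like a kidney that never leaked.

So stain for the albumin itself. Use an anti-albumin antibody with peroxidase and DAB, and titrate until the shams show only light staining in vessels and small tubular droplets. Hemoglobin also turns DAB brown, so quench endogenous peroxidase and run injured tissue without primary antibody. Now count tubules with brown lumens or diffusely brown cytoplasm, ignoring vessels and droplets, and give me the percentage in each zone.

Was the injection wasted? No. The cut surface shows gross leak, and blue red cells on an unstained slide identify blood that came in after the clamp was released.

The evidence for this disappearance is limited and qualitative, and its cause is untested. Lay an unstained section beside its immunostained neighbor and check the same tubules yourself.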